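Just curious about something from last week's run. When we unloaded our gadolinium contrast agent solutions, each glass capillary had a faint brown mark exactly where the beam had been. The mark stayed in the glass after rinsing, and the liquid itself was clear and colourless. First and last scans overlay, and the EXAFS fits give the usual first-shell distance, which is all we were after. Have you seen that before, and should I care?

That's a well-known and harmless effect, and you needn't worry about your data. The brown marks are colour centres in the glass. X-rays free electrons, and these and the holes they leave get trapped at defects and impurities, where they absorb visible light. Borosilicate and soda-lime glass both do this readily at synchrotron doses. The colour is inside the wall, which is why rinsing doesn't shift it.

The mark shows that the glass took a dose, but whether the sample suffered is a separate question, and you've already made the right check. Your first and last scans overlay, the liquid stayed clear, and the first-shell distance is normal. Gd(III) is also very hard to reduce in water. The darkening makes no meaningful difference to the X-ray absorption of the glass, since its composition hasn't changed, so there is nothing to correct or repeat.

You can use the same setup next time, and keep comparing first and last scans. With longer exposures or a more tightly focused beam, the likelier nuisance is bubbles from water radiolysis, which show up as jumps or drift in the signal. Moving to a fresh spot or attenuating the beam usually deals with them. I'd only replace the marked capillaries if you wanted to make optical measurements through them. Otherwise, the colour may fade slowly by itself, and a few hours at 300 to 400 °C usually clears it from clean, empty glass.

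The marks are actually handy, because they record where the beam hit and roughly how big it was. Have a look at whether they're centred on the capillaries before you throw them out.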